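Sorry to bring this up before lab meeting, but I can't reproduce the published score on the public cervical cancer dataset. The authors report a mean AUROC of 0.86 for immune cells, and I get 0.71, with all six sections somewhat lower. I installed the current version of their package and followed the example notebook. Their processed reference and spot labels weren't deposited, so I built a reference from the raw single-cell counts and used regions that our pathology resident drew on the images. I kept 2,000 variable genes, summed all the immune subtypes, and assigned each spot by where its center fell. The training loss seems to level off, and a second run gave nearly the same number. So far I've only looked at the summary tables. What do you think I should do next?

I'd overlay your predictions, the resident's regions and raw PTPRC, CD3D and MS4A1 counts on each image. My best bet is that your labels differ from the authors', which could lower all six scores. Training looks stable, so more runs won't help.

The overlays should separate these causes, likeliest first:

- If predictions follow the markers but disagree with the regions, suspect the labels. Drawn regions can miss diffuse infiltrates and even whole dense ones, so correct detections count as errors. Check alignment and the authors' annotation criteria. Then have a second pathologist blindly grade about 100 shuffled, spot-sized crops, mixing high-scoring unmarked spots, equally many random spots and some marked ones. Disputed spots grading above random and like marked ones suggest omissions, while grades like random suggest false positives. Correct only reviewed spots and report both scores. Rescoring without boundary spots tests your center rule.
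- If markers follow the regions but predictions don't, suspect the reference or genes. Check cell annotations and whether immune markers survived your 2,000-gene cut, then try the authors' selection or 50 to 100 markers per type.
- If everything looks aligned, check the scoring, including which subtypes they summed, proportions versus abundances, and which spots they excluded.

If those don't explain it, rerun one section with the authors' package version and settings, since notebook defaults may differ.

Email the authors today for their labels, reference and evaluation script. Without those, an exact match may be impossible. At lab meeting, show one overlay and present 0.71 as a reimplementation with an independent reference and labels.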